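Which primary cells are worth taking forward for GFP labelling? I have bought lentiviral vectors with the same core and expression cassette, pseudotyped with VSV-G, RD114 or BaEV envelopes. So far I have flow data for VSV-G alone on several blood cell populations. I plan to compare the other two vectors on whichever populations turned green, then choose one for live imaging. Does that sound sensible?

Your GFP readout combines envelope-dependent entry with everything the vector must do afterwards. A dark population may simply lack the VSV-G entry route and still label well with BaEV or RD114. Try all three everywhere, alongside matched envelope-free controls. Reproducible transduction by any one shows that the shared core works there. If all fail, the cause remains unresolved. Compare envelopes without dividing by VSV-G, which inflates values wherever it enters poorly. I am extrapolating from limited VSV-core evidence, so confirm lone positives by blocking the envelope or its receptor.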